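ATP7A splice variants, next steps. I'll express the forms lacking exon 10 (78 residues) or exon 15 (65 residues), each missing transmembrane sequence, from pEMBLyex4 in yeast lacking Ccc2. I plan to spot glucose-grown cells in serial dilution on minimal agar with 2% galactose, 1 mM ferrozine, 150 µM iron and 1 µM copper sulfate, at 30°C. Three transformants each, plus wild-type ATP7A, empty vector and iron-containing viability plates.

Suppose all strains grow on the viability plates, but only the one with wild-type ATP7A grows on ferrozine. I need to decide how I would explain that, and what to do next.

Let's trace what growth reports. ATP7A pumps copper into the secretory pathway, copper activates Fet3, and Fet3 supports iron uptake when ferrozine makes iron scarce. Could the plate bypass that chain or block it altogether? Empty vector fails and wild type grows, so the iron, copper and galactose conditions discriminate properly. Growth on the viability plates, provided they also contain galactose, excludes serious expression toxicity.

An absent or misplaced protein would look just like a dead pump, though. That is quite plausible when we remove membrane segments, and it affects the mechanism we can claim while leaving the failure to complement intact. Both deletions preserve the reading frame, but exon 10 loss removes membrane helices and is associated with retention in the endoplasmic reticulum, while exon 15 loss disrupts the transport core around the CPC motif.

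We would conclude that neither variant delivers enough copper to Fet3 to replace Ccc2, most likely because the deletions wreck transport, folding or trafficking. Trace activity could still lie below the growth threshold. Next we should immunoblot membranes from galactose-induced cells alongside wild type and check localisation. Normal amounts in the Golgi would point to defective pumping, whereas low levels or retention would implicate stability or trafficking.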